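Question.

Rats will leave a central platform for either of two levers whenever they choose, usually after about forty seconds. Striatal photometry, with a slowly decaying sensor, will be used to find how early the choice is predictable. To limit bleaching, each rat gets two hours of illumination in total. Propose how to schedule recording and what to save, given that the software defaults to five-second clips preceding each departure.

Model answer. Clips selected by their ending yield a lead time that may depend on signal sluggishness. Any measure with such a second input flatters cases rich in it. Motion-sensing cages, for instance, overrate sleep under a sedating antihistamine, probably because lying quietly awake also counts.

Here a persistent signal could keep left and right clips separable well before departure, although the same states often pass without consequence. Models show such ramps without any forecasting power, so the apparent lead might only be the relaxation time of the circuit.

I would therefore record long, unbroken blocks and save everything, reserving whole blocks for testing. The main analysis would predict the next lever from regularly spaced, past-only windows. I would also use the full waits to fit the signal's dynamics, then simulate departures through an independent random gate at the observed rate. Any aligned curve must be judged against that simulation, because permuted labels do not reproduce the selection.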